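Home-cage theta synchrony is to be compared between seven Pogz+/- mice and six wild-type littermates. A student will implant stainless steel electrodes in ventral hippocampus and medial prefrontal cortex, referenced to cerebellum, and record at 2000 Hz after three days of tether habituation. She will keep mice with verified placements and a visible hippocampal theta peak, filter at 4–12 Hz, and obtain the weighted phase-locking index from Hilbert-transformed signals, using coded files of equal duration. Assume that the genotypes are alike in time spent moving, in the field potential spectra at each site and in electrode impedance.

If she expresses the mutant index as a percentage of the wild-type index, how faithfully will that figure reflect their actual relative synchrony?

Filtering at 4–12 Hz and applying the Hilbert transform gives the instantaneous phase and amplitude of theta at each site. The weighted index then measures how consistently one signal leads or lags the other, giving little weight to near-zero phase differences, which can arise from volume conduction or the shared reference. It is normalised, so simply scaling a signal up or down does not alter it.

Oscillation strength can still matter, because phase is estimated less accurately when theta is weak relative to background activity. If the mutants had weaker theta in either region, their index could fall even with unchanged coupling. That would require a difference in the theta peak relative to its background, however, and the spectra are alike at both sites. Similar impedances give no reason to expect noisier electrodes in one genotype, and similar movement times mean that the groups have comparable amounts of locomotor theta. Equal file lengths also keep the small bias from finite sampling comparable.

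The percentage should therefore be a fair measure of relative theta synchrony, with no appreciable bias from oscillation strength. A value of 70%, for example, would mean that hippocampal–prefrontal phase locking, as defined by this index, is about 30% lower in the mutants. She should calculate one index per mouse and report the ratio of group means with a confidence interval, which will show the precision achieved with seven and six animals.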